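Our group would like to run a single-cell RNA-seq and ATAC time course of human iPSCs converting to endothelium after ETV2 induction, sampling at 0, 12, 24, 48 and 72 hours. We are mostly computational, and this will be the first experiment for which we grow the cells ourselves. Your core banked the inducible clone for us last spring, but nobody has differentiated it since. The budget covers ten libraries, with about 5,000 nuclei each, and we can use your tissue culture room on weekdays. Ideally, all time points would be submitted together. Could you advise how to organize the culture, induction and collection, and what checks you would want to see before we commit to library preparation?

I would stagger the inductions, cryopreserve each time point, and prepare all nuclei together. Assuming paired multiome and ten reactions, run five time points from two independent inductions. Please confirm the quote, since each sample produces both an RNA and an ATAC library. If it covers only five reactions, consider pooling barcoded replicates.

Allow six to eight weeks. Train with us first, then grow the clone on Matrigel in mTeSR Plus, which permits weekends off with a Friday double feed. Passage twice after thawing and freeze backups. Before starting, I would want a negative mycoplasma test, a recent normal karyotype and over 90% OCT4-positive cells.

Next, run a pilot. Clones differ, so seed 1, 2 and 3 million single cells per well of a six-well plate with 10 µM Y-27632 on Monday. On Tuesday, confirm near confluence, collect time zero, rinse and switch to plain DMEM/F12 with doxycycline (try 0.5, 1 and 2 µg/ml), feeding daily. Insulin lowers conversion, so avoid Advanced DMEM/F12, ITS and standard B-27. Wednesday to Friday then supply 24, 48 and 72 hours. For 12 hours, induce parallel wells at 8 pm and collect at 8 am, or ask us to cover that step. Look for ETV2 in most cells at 24 hours and over 90% CD31/CD144-positive cells by 72 hours, with an uninduced control. If purity is low, check medium and confluence first. Patchy ETV2 suggests silencing, so reselect or thaw another vial.

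For the real runs, use separate weeks and identical reagent lots. Dissociate with Accutase and slowly freeze two vials of at least 500,000 cells per sample in CryoStor CS10. Cell numbers fall in plain medium, so use the pilot yields to decide how many wells to pool. Keep a sister well for flow cytometry.

Before committing, rehearse thawing and nuclei isolation on pilot cells from 0 and 72 hours. I would want over 80% viability at thaw, then intact, unclumped nuclei with under 5% unlysed cells. If freezing performs badly, stagger the starts to harvest everything fresh together. Load roughly 8,000 nuclei to recover 5,000, and keep each complete replicate on one chip so that batch does not track time.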